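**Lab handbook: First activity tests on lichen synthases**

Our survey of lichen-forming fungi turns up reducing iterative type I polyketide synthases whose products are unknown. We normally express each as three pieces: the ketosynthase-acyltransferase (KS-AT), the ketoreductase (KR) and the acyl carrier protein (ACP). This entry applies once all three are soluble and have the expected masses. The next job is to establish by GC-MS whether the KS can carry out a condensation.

Set up the very first assay with two carriers, the excised ACP and *E. coli* holo-ACP, in separate tubes. An excised ACP can load normally yet yield nothing with its own active KS, and changing linkers or conditions may never fix this. A naturally free-standing carrier can succeed instead. The evidence rests on one bird enzyme, and many excised ACPs work, so for fungi this is a cheap precaution.

1. **Check phosphopantetheinylation by mass spectrometry.** Match holo concentrations, because apo-ACP cannot carry substrate.
2. **Verify KS priming and loading of both carriers.** Either failure would prevent condensation. Include a no-AT control, since some ACPs malonylate themselves. If necessary, make acetyl-ACP and malonyl-ACP from apo-ACP, the matching acyl-CoA and Sfp.
3. **Assemble 50 µL reactions.** Use 100 µM ACP, 5 µM KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH in 50 mM phosphate, pH 7.5, with 1 mM DTT and 10% glycerol. Leave them for three hours at room temperature. This much NADPH precludes ordinary monitoring at 340 nm.
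4. **Release the product, which is carrier-bound.** Heat with 0.35 M KOH at 65 °C for 20 minutes. Acidify, extract with ethyl acetate, dry and silylate. Identify 3-hydroxybutyrate against a standard.
5. **Establish its source.** Omitting KS or adding cerulenin should suppress it. A catalytic cysteine-to-alanine mutant controls for host synthases.
6. **Compare the carriers.** Product with only the bacterial ACP shows a competent KS and implicates the excised carrier. It establishes one condensation, but not the native rate or final product.
7. **Treat two blanks as inconclusive.** Check that the KR reduces each acetoacetyl-ACP, and consider a tethered ACP construct. Try the intact enzyme too, because the KS fragment itself may be at fault.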